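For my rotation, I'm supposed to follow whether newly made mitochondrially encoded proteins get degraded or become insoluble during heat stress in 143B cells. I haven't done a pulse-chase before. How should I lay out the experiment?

Label at 37 °C with 35S-methionine while blocking cytosolic translation, then chase at 37 or 42 °C and fractionate. Labeling before heating gives both arms the same starting material.

Use one subconfluent 6 cm dish per point. Starve for 20 minutes in methionine- and cysteine-free medium with dialyzed serum, adding 100 µg/mL emetine for the last 10. Pulse for 30 minutes at about 200 µCi/mL, wash, and chase in prewarmed complete medium with excess unlabeled methionine. Harvest at 0, 1, 2 and 4 hours. Emetine is irreversible, so substitute anisomycin and wash it out if you want longer chases or heat shock protein synthesis.

Lyse on ice in 1% NP-40 with protease inhibitors and save an input. These are all membrane proteins, which can pellet after mild extraction without being tightly aggregated, so sonicate half of each lysate, starting with eight 5-second pulses on ice. Spin both halves at 20,000 g for 15 minutes. Dissolve pellets in SDS buffer without boiling, which aggregates these hydrophobic proteins. Run equal cell equivalents of input, supernatant and pellet on a 15% gel, then stain, dry and phosphorimage it.

Signal lost from the input indicates degradation, while extra pellet signal at 42 °C that survives sonication supports aggregation. Report signal released by sonication separately, since it could be loose aggregates or incompletely extracted membrane. Check the wells too, since trapped aggregates can mimic degradation.

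Arrange radiation training first, including approval to sonicate in sealed tubes in a cup horn to contain aerosols, then pilot just 0 and 2 hours. Include a dish pulsed with 100 µg/mL chloramphenicol, which should abolish the mitochondrial bands.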